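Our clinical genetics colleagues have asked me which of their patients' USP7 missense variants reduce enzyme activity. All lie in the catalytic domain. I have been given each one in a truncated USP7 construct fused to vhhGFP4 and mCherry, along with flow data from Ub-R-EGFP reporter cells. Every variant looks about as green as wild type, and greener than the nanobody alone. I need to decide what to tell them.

I cannot call these normal yet. Held by such a tight nanobody, even dead USP7 can rescue the reporter almost fully, so beating the nanobody alone does not demonstrate catalysis.

I will put R35Q into vhhGFP4, changing the arginine immediately before the conserved framework 2 tryptophan. That should remove most passive protection while still recruiting the enzyme. First I will check that wild type is bright, a catalytic cysteine mutant is dim, and FT671 lowers the wild-type signal. Only then will I rebuild the variants and compare them at equal mCherry.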